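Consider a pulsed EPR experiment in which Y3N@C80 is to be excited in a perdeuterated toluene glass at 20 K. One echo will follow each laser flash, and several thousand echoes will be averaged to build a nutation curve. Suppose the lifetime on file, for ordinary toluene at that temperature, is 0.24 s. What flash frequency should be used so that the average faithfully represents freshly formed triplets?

One would normally calculate the frequency from the lifetime on file, but that assumes the solvent's isotopes are irrelevant. This triplet appears to persist about a third longer in deuterated toluene, despite having no hydrogens.

Let a flash create N triplets with lifetime τ. After an interval T, N exp(−T/τ) remain, so the fraction carried into the next shot is c = exp(−T/τ). These survivors have lost their initial spin polarization and distort the average. With T = 0.72 s, the filed lifetime gives c ≈ 5%, whereas a lifetime of 0.32 s would give about twice that.

Requiring c < 0.01 gives T > τ ln 100 ≈ 4.6τ. Rounding up yields f ≤ 1/(5τ).

Because τ sits in the exponent, it must come from the sample being used. Record echo height against time after the flash over roughly five expected lifetimes. Spin–lattice relaxation finishes early, leaving a slow exponential whose time constant is τ. Repeat at successively halved frequencies until neither τ nor the signal per flash shifts. Should that give 0.32 s, run the nutation experiment at 0.625 Hz or slower.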